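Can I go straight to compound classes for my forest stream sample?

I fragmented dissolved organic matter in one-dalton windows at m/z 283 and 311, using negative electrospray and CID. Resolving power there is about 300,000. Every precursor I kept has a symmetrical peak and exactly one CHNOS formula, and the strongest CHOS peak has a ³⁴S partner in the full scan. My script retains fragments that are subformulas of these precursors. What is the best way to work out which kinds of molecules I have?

Each of your spectra pools fragments from everything in the window, including ions too close to appear separately. Peak width is m/R, about 1 mDa for you, so an apparently clean CHOS peak may include a P-, Cl- or F-containing ion. Your script throws away the losses that would reveal it. The ³⁴S partner supports sulfur without excluding anything else.

Go back to the unfiltered lists and recalibrate using water and CO₂ losses. Compute all singly charged precursor-minus-product differences from measured masses. Look them up, initially within ±0.2 mDa, among negative-mode reference losses, ideally thousands. Above all, include the elements you omitted, through losses such as HCl, HF and HPO₃.

Now inspect the matches that contradict each formula. If they recur beyond what decoy losses give, across several tolerances, flag the peak and reassign it with those elements. Support for this inference is still narrow, so try higher resolution or look for ³⁷Cl at +1.9970 Da.

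Describe the consistent precursors by their proportions of putative classes among matches, remembering that a barely fragmenting peak has not demonstrated purity.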